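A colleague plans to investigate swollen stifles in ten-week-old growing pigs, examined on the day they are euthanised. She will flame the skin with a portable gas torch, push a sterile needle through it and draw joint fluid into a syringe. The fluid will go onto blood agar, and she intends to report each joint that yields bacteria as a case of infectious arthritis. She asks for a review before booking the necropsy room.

I would change both the skin preparation and the case definition. In frozen and thawed suckling piglets, flaming alone leaves about two thirds of joint swabs with mixed flora. Using 70% alcohol first cuts that to nearly a third, most likely in part because it removes organisms that the flame spares. Her needle also crosses skin, and aspiration has not been shown to give cleaner cultures.

The gain is known for thawed piglets up to four weeks old. For fresh, older pigs it is the place to start, though its size may differ. She should apply 70% alcohol, move the bottle well away, flame for 2–4 seconds and insert the sterile needle without touching the site. As a check, she should tally mixed cultures. If they remain common, swabbing the prepared skin just before puncture will show whether organisms are surviving there.

A positive plate alone does not establish arthritis. She should open each stifle after sampling and make her diagnosis from the lesions together with the purity and amount of growth.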